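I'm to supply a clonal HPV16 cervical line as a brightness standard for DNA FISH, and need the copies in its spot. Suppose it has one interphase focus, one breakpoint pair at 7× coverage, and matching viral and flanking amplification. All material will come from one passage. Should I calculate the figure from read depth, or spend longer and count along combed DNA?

Drift in culture is the obvious worry, but using one passage covers that. What bothers me is giving a whole-cell total to the one structure I've found. Any overlooked source gets added to the known one's account.

Here the known source alternates virus and host, multiplying its junctions. A virus-only array has just two host junctions, which is probably why thin sequencing can miss it. If one lies elsewhere, I'd overrate my spot and inflate everything calibrated against it.

One breakpoint pair, one focus and matching amplification don't establish one array, so I'll comb. With viral and flanking probes in different colours and a counterstain, I'll classify about a hundred virus-positive fibers, including those lacking flank, and size arrays from the highest counts, since fibers break. I'll also run a viral-probe Southern, with a non-cutter for episomes and a single cutter to separate junction bands from 7.9 kb units. The junction bands' share, multiplied by total copies, should approximate my alternating-fiber count, but if virus-only arrays turn up, I must locate them or choose another line before labelling the standard, since one close enough to merge with my spot would add to its brightness.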